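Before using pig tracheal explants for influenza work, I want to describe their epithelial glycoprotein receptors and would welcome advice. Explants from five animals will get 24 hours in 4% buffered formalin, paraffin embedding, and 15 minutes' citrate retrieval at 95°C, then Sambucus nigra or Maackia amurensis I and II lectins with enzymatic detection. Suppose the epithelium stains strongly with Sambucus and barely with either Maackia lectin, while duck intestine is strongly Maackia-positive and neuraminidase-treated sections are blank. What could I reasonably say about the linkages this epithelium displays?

The main thing to weigh is whether processing could have erased an α2-3 signal. Formalin crosslinks proteins mainly through amino groups and leaves sialic acid linkages largely intact, while citrate retrieval near pH 6 is much milder than the acid treatment used to strip them. To mislead you, processing would have to remove nearly all the α2-3 signal from pig trachea while sparing both its α2-6 signal and the α2-3 signal in duck intestine. Provided the duck tissue is processed identically, that is unlikely. Embedding solvents do extract glycolipids, and some secreted mucus is lost, but your question concerns epithelial glycoproteins, which are well retained.

The other consideration is lectin specificity. Maackia lectins can bind sulfated glycans lacking sialic acid, and they do not recognise every α2-3 structure equally. Your blank neuraminidase-treated sections show that the staining depends on sialic acid and also argue against endogenous enzyme background. Using both Maackia lectins covers the main α2-3 sialylated lactosamine and O-linked forms, so a large hidden population is unlikely, although a minor one could be missed. Different lectins have different affinities, so you cannot turn their intensities into a numerical ratio.

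You could reasonably say that the glycoproteins of this tracheal epithelium display predominantly α2-6-linked sialic acid, the linkage preferred by human and most swine influenza viruses, with little α2-3-linked sialic acid detectable by Maackia I or II. Describe where the staining lies, particularly at the apical surface and in goblet cells, and whether all five animals agree. Keep the wording to scarce rather than absent, since these sections do not assess glycolipids or establish that avian viruses cannot infect the tissue.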